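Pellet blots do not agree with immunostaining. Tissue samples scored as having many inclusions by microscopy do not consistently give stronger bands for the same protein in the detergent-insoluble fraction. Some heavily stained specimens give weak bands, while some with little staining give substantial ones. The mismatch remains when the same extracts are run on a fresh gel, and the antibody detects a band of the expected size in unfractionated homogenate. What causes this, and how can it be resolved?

Most likely the methods measure different pools: microscopy scores visible inclusions, while pellets contain anything that resists detergent. In order of likelihood:

1. Some inclusions dissolve, while invisible aggregates or normal assemblies pellet. Extract sequentially with Triton, sarkosyl and SDS, including unaffected tissue. If your protein binds the cytoskeleton, its functional pool may dominate a mild pellet and mask aggregates, so use washes that remove its partner (such as actin) but retain a known aggregate.
2. Pathology is patchy. Stain and extract alternating sections of one frozen block.
3. Pellets are lost or incompletely dissolved. Check for signal in the wells and sonicate in 8 M urea with 2% SDS, falling back on formic acid.
4. Epitopes are masked or cleaved. Optimise antigen retrieval and try an antibody against another region.

Start by blotting input and every fraction from a few discordant specimens, loading by starting tissue weight. Signal shifting between fractions suggests solubility differences, while missing signal suggests poor recovery.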